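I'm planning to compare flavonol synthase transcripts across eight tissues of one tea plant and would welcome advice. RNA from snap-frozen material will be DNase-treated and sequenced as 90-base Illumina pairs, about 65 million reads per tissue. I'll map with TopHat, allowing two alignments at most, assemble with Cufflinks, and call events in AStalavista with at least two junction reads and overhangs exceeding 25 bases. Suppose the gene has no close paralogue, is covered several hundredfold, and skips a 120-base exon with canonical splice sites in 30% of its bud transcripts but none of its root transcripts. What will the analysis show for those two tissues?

My first question is whether the overhang rule leaves enough reads to see the skipped form. A 90-base read needs at least 26 bases on each side of the junction, which allows 39 starting positions, so about 43% of the reads covering that point qualify. If I take 300-fold coverage and 30% skipping, I get roughly 90 reads from the skipped form, of which about 40 pass. Coverage would have to fall around twentyfold to bring that down to the two-read threshold. The 120-base exon is long enough to anchor reads at both inclusion junctions too.

Next I wonder whether the software could discard the minor isoform. Canonical splice sites suit TopHat, and without a close paralogue the two-alignment limit should remove very little. Cufflinks by default suppresses isoforms below about a tenth of the major one, but here the ratio is 30 to 70, about four times that cutoff. Skipping 120 bases also preserves the reading frame, so I see little reason to worry about the transcript being unstable.

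Could the root give a false call? Two reads is a permissive threshold, but misalignment is very unlikely to produce long matches on both sides of this exact junction. A few bud reads could cross over through index misassignment if the libraries share a lane. At a rough rate of 0.1 to 1%, though, 40 reads would contribute well under one on average, and Cufflinks would filter out such a rare isoform anyway.

So I expect the analysis to recover the real difference. In bud, Cufflinks should assemble both isoforms and AStalavista should call an exon-skipping event supported by dozens of junction reads, with the skipped form near 30% of the Cufflinks abundance estimate. In root, I expect only the exon-containing transcript, with essentially no skipping reads and no event called for that exon.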